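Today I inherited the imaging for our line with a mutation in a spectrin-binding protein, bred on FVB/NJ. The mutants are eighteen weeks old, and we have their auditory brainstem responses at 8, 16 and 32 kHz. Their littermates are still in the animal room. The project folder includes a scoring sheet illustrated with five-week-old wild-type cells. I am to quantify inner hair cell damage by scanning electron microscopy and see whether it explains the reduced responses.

A quick count from that sheet would probably label healthy cells as damaged. By about four months, wild-type FVB/NJ cuticular plates can enlarge and bear a small knob, looking much like swollen mutant plates from above. Good hearing in the littermates would not tell me that their plates had stayed the same.

First, and above all, I need eighteen-week-old wild types, imaged at the same three cochlear positions as the mutants. The age change rests on one colony, with its size, cause and exact onset unknown, so I will confirm it before adding it to our description of normal. I will not extend it to outer hair cells.

Second, I will rewrite the sheet from those controls, holding the viewing angle constant and recording apical area and knob presence in separate columns. If it flags many controls, I am probably still scoring age.

Third, I will save cochleas for transmission electron microscopy of radial sections to settle uncertain bulges. A homogeneous, dense matrix is normal even if it overhangs a supporting cell. A plate that is discontinuous or shifted to the cell border, with the apex pushing into the scala media, is pathological.

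Fourth, I will label actin, spectrin and microtubules for confocal imaging. Actin and spectrin should fill the plate evenly except at the former kinocilium site, with microtubules around it. Central gaps containing microtubules indicate remodeling. That distinction is established only up to two months, so I must verify it in my older controls.

Fifth, I will divide affected cells by cells examined, once for plates and once for bundles, and plot each fraction against the loss of response amplitude at the corresponding frequency. Swollen plates can accompany anything from intact responses to severe loss, and fused or disarrayed bundles may track the deficit better. A combined score could hide that.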